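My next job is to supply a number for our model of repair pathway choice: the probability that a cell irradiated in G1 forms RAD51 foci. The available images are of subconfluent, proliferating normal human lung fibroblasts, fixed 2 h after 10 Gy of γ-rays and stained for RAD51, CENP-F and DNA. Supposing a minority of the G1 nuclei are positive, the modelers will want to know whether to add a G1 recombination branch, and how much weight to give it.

These cells had two hours in which to divide before anyone recorded their phase. The model needs phase at irradiation, while CENP-F gives me phase at fixation. In such fibroblasts, irradiated cells can pass through mitosis and appear in G1 with RAD51 foci. The parents may be G2 cells escaping arrest or cells already in mitosis. Either way, I could build a whole branch on damage that never occurred in G1. Recalibrating the marker won't recover that history, and a short EdU label would miss parents that had finished replication.

I need a few new coverslips.

1. I'll prepare irradiated and sham cultures, each with and without 50 ng/mL nocodazole, using vehicle in the unblocked ones. The drug goes in 1 h before the 10 Gy and stays until fixation 2 h afterward.
2. I'll stain for CENP-F, RAD51 and DNA, and use the same thresholds throughout.
3. I'll verify that blocked cultures have no anaphases or telophases and that their S/G2 RAD51 foci are intact. Otherwise, remaining G1 foci could reflect leakage, or missing ones could reflect suppressed focus formation. If either check fails, I'll try another mitotic inhibitor or follow live cells.
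4. If early S cells or cells slipping out of arrest could be mistaken for G1, I'll try continuous EdU and accept only EdU-negative, CENP-F-low, 2N nuclei.
5. I'll calculate the RAD51-positive fraction of G1 nuclei in each irradiated culture, subtract its matching sham, and compare blocked with unblocked.

If the verified block changes nothing, carry-over is negligible and I can send the original estimate. If it lowers the fraction partway, I'll send the remainder as an upper limit. If it leaves nothing detectable, as it can in these cells, I'll keep the block in later measurements and tell the modelers not to add a G1 branch on this evidence.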